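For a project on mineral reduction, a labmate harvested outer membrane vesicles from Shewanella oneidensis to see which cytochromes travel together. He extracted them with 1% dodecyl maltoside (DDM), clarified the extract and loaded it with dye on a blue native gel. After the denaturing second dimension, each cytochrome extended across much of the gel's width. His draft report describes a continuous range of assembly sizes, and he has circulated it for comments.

The apparent range of sizes may come from sample preparation. Vesicle extracts can smear badly enough to conceal discrete complexes, possibly because they carry so much lipid. Solubilised lipid survives clarification, and a desalting column is unlikely to remove it. He should repeat the run with extract washed by ultrafiltration, working in the cold throughout.

1. Keep an untreated portion as the reference.
2. Take a regenerated cellulose ultrafilter rated at 100 kDa. DDM micelles are roughly 70 kDa, so a tighter membrane would concentrate detergent along with the complexes.
3. Add 2.7 ml of native sample buffer containing 0.5% DDM to 300 µl of dye-free extract.
4. Reduce the volume to 300 µl with short spins at about 3,000 × g, mixing gently between them. Both this speed and the tenfold dilution are starting points.
5. Wash part of the retained sample again, this time with buffer containing 0.1% DDM.
6. Measure the protein afresh. Immediately before loading, add Coomassie G-250 to about a quarter of the detergent concentration. For 20 µl in nominally 0.5% DDM, that means 0.5 µl of 5% dye.
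7. Run equal protein amounts after zero, one and two washes, and choose the least treatment that yields compact, vertically aligned spots.
8. Test the filtrates, because small cytochromes may pass through. Treat new subcomplexes as a warning of dissociation.

If streaks remain, he can fractionate the extract on a glycerol gradient containing detergent and run the fractions richest in his cytochromes. Any native masses he reports will be approximate, since membrane proteins migrate differently from soluble standards.

The wash has only qualitative support from one Bacteroidetes species, and lipid removal has not been measured. His own untreated lane will show whether it benefits Shewanella. Until then, the claim about assembly sizes should wait.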